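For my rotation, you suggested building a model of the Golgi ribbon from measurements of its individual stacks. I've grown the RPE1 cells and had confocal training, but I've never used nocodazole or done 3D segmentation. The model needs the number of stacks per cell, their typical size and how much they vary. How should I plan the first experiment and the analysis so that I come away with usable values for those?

Disperse the ribbon into mini-stacks with nocodazole, then image and segment whole cells. Start with a small pilot to settle the method.

Seed RPE1 on #1.5 coverslips at about 50% confluence. Treat with 33 µM nocodazole (10 µg/ml) for three hours, alongside a DMSO control. Fix in warm 4% paraformaldehyde for 15 minutes, permeabilise, and stain for GM130, DNA and a cell outline. Check tubulin on a spare coverslip. If microtubules or Golgi clumps persist, add 30 minutes on ice at the start of treatment.

Use a 1.4 NA oil objective, roughly 70 nm pixels and 0.2 µm steps through the entire cell, avoiding saturation and mitotic cells.

In Fiji, subtract background, threshold and run 3D Objects Counter, keeping touching pairs whole. Check several cells by eye, then lock the settings. Export each object's volume, lateral length and integrated intensity, with its cell identity.

Stacks can stay paired after nocodazole, lowering counts and inflating size and variation. This may not hold in RPE1, so check your pilot for a second population with about twice the length and intensity. If super-resolution confirms pairs, count each as two, take sizes from the singles and report the paired fraction.

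Then collect 20 to 30 cells in each of three independent experiments. Report stacks per cell, median size and coefficient of variation, separating variation within and between cells.

Mini-stacks are near the resolution limit, so confocal volumes will be inflated. Lateral length is more trustworthy, intensity gives relative size, and Airyscan or STED is better for absolute dimensions. Also compare total GM130 signal with controls, since your model assumes that dispersal conserves material.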